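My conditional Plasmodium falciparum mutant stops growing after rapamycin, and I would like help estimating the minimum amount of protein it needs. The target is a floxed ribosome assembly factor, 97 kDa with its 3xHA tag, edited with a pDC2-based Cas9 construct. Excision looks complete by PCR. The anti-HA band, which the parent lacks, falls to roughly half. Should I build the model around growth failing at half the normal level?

Hold off on that threshold, because the factor may be entirely gone. Cas9 from pDC2 constructs is often 3xHA-tagged and can still be expressed after selection ends. Besides its 168 kDa band, it can give one near 95 kDa. If that band merges with an equally bright target, total loss reads as 50%, and the parent still looks clean.

1. Check whether your construct puts HA on Cas9, and inspect the uncropped blot at 168 kDa.
2. If it does, load stage-matched parent, DMSO and rapamycin samples, plus parasites expressing that Cas9 as their sole HA protein. Verify full-length Cas9 in this last lane.
3. Extend the run, since your factor may sit just above the fragment.
4. Quantify the band that neither control contains and that excision removes. Leave out rapamycin-insensitive bands shared with the Cas9 control.
5. If they remain merged, use a factor-specific antibody or a verified Cas9-free clone.

The fragment assignment rests on thin evidence, so let these lanes decide. Should the true band disappear, your data support a requirement for the factor but cannot locate a threshold.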